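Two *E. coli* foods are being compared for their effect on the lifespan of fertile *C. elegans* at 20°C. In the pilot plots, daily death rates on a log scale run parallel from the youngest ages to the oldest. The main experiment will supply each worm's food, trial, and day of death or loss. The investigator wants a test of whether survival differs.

Suppose n worms are at risk on a given day, n₁ of them on the first food, and d die. If food is irrelevant, the deaths are a random draw without replacement. The first group's count O therefore has expectation and variance

E = dn₁/n and V = E(1 − n₁/n)(n − d)/(n − 1).

Giving each day a weight w and summing over days and trials yields the approximately standard normal statistic

Z = Σw(O−E)/√(Σw²V).

Power is greatest when the weights follow the log ratio of the mortality rates. When diet acts mainly on young adults, as it often does at 25°C, late days add noise or opposing signal. Setting w to pooled survival then gives the more suitable generalized Wilcoxon test.

Here the pilot lines are parallel, so the ratio is constant and the weights should be too. Setting w = 1 gives the ordinary logrank test. Prespecify it and proceed:

`survdiff(Surv(day, dead) ~ food + strata(trial), rho = 0)`

Express the effect's size as the Kaplan-Meier mean difference with its confidence interval.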